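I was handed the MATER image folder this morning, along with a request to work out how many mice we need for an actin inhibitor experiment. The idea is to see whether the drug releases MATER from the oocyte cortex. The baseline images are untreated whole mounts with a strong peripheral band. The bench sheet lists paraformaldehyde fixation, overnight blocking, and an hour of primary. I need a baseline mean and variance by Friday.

Before counting mice, I need to know that there is a band to release. That overnight block worries me: lattice proteins can acquire a false ring while paraformaldehyde-fixed oocytes simply wait, and a short primary afterward won't undo it. I'll request fresh cells taken straight through to a one-hour, room-temperature primary, and base my calculation on those. Reports are few and conflicting, so I'll have half blocked overnight as before. If only that half shows strong cortex-to-interior contrast, our handling made the band, and the drug experiment needs rethinking.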